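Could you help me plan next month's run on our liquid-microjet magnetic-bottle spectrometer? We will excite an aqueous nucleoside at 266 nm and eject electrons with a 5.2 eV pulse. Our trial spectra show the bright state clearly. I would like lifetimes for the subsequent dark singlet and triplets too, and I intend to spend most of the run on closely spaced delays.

First, check that 5.2 eV can ionize each state into the cation sharing its hole, since ionization favors that channel. Calculate both energies at the excited state's geometry, including hydration, and flag gaps approaching or exceeding 5.2 eV. Include every triplet, above all those without a low-lying singlet twin.

A flagged state could linger unseen however closely you space the delays, and you might wrongly call it short-lived. If you find one, book an extreme-ultraviolet probe, or run transient absorption beforehand on the same solution with 266 nm excitation.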